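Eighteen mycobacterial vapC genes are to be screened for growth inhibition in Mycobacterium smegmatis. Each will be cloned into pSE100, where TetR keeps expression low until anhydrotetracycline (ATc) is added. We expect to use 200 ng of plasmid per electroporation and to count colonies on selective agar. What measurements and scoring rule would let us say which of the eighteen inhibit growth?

A colony appears only if a cell takes up usable DNA and then grows while carrying it. We can therefore approximate the yield, in colonies per microgram, as

Y = C × Q × S,

where C is the competence of the cells, Q is the quality of the DNA, and S is the chance that a recipient grows into a colony.

An induction test asks a different question, namely whether established cells grow at the protein level that ATc produces. That level can be below full expression. The two tests can also disagree: Rv3320c is negative on induction, but its Y falls at least a thousandfold without TetR. Lingering repression is one possible cause, and the vulnerability of newly electroporated cells is another. In either case, we need to measure S without repressor.

First, electroporate all eighteen constructs and empty pSE100 into one batch of TetR-free cells, using 200 ng each. Correct the counts for dilution and fraction plated, then divide by 0.2 micrograms.

Second, cancel C by taking a ratio:

Y(construct)/Y(vector) = relative Q × relative S.

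Third, check Q by putting the same preparations into TetR cells without ATc. With the gene repressed, a yield close to the vector's shows that relative Q is near one. The ratio from the second step then reflects S. Expect about 1/1,000 or less for inhibitors, while other constructs may sink to around 1/10.

Fourth, spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc. Count any liquid cultures within hours, ahead of a possible rebound.

Finally, normal growth can also reflect a damaged construct or scarce protein. For key negatives, sequence the promoter and insert from transformants, and run a Western blot of tagged protein against a known inhibitor.

The rule follows: call a gene inhibitory if either measurement is positive, specifying which, and call it negative at the expression achieved only if both are negative.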